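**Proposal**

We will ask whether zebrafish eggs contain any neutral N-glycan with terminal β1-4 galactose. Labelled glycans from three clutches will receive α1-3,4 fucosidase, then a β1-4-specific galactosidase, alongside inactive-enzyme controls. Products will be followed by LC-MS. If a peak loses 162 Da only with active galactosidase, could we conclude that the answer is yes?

**Review**

The design applies a narrowly selective reagent to a mixture of related structures. Such reagents can pass over some variants, which corrupts totals and claims of absence.

These eggs may well contain such a variant. A galactose attached β1-4 to another galactose resists the common bovine testis galactosidase and blocks fucosidase, so an unchanged peak can conceal terminal galactose. The authors' enzyme might miss it too.

Their question, however, is whether any exists, and their conclusion would rest on a positive result. Overlooked glycans cannot undo a galactose that was removed, and the enzyme's specificity identifies its linkage. I recommend running the experiment as written. A loss of 162 Da that depends on active galactosidase would establish that terminal β1-4 galactose is present.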